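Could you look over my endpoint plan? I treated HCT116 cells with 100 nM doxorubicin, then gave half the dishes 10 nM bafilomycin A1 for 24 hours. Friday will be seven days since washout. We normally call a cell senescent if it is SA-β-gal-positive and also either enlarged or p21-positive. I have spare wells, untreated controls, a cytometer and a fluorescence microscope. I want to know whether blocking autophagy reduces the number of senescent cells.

Remove SA-β-gal from your definition in every arm. Bafilomycin can almost erase this lysosomal stain a week after washout while cells retain other senescent features. Your rule requires the stain, so it could report clearance with the cells still there.

1. Add EdU to spare wells on Thursday. After 24 hours, score the fraction that is EdU-negative, enlarged and p21-positive. Use the untreated 95th percentiles as size and p21 cutoffs.
2. Harvest and count other dishes, fix in 70% ethanol, and stain with propidium iodide and RNase. Acquire at least 10,000 events on a logarithmic scale, excluding doublets but keeping giant cells.
3. Locate 2C with untreated cells and use identical gates throughout. Divide cells above 4C by intact singlets, then multiply by the dish count. Report both values, since delayed diploid regrowth can inflate the fraction.
4. Measure death, plus secreted IL-8 and VEGF per cell.

This approach rests mainly on one line at one dose, so check that imaging agrees with separately recorded SA-β-gal in your doxorubicin-only arm. Favor imaging if polyploid cells are scarce, and follow regrowth before calling the arrest permanent.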